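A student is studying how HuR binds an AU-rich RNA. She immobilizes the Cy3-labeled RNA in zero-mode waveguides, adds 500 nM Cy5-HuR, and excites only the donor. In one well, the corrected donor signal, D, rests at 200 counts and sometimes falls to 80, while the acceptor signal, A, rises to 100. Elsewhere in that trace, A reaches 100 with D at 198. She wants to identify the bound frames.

Question 1. Most people would first threshold E = A/(A + D) midway between the states. What happens here?

Answer. Binding gives 100/180, or 0.56, putting the cutoff near 0.28. The other stretch gives 100/298, or 0.34, and also passes, although its donor has barely moved. That pattern indicates labeled protein sticking to the waveguide, so occupancy is overestimated.

Question 2. What should she calculate instead?

Answer. She should require a donor drop with M = A × (D − D0)², where D0 is the median upper donor plateau, here 200. She must first exclude blinks and bleaching, where the donor reaches background. Binding scores 1,440,000, whereas sticking scores 400. She can start her threshold at one eighth to one quarter of the bound level, or 180,000 to 360,000, provided it clears the noise.

Question 3. Can she trust that threshold in other wells?

Answer. No. M scales with brightness cubed, so every trace needs its own D0 and threshold. Because the method's error rates are unknown, she should also confirm that a nonbinding mutant RNA with 500 nM labeled HuR gives essentially no events.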